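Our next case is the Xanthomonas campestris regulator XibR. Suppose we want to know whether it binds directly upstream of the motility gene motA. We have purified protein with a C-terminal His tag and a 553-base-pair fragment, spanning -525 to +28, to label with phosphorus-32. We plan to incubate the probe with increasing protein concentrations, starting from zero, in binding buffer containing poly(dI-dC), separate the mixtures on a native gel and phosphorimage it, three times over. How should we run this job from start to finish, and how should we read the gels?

A native gel separates free DNA from slower protein-bound DNA, and with purified protein a shift indicates direct contact. Could XibR merely clump onto any DNA? Our poly(dI-dC), at roughly a thousandfold mass excess over the probe, will absorb most indiscriminate binding, and aggregates generally smear or stay in the well. They are unlikely to mimic a discrete band appearing at modest protein concentrations.

We end-label the fragment using T4 polynucleotide kinase and [γ-32P]ATP, then remove free nucleotide. Each 20 μL reaction receives about 1 ng of probe, 1 μg of poly(dI-dC) and XibR in twofold steps from roughly 10 nM to 1 μM, alongside the zero-protein lane, with storage buffer kept constant. As routine competition lanes, we add a hundredfold excess of unlabelled motA fragment or similarly sized unrelated DNA at one intermediate protein concentration. After 30 minutes at room temperature, we run the samples on a cool, pre-run 4 to 5% polyacrylamide gel in 0.5× TBE, dry it and phosphorimage it. We then plot the background-corrected shifted fraction against protein concentration for all three runs.

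If free probe reproducibly gives way to a discrete slower band, which the motA competitor weakens more than unrelated DNA does, we conclude that XibR binds directly between -525 and +28 in vitro. Further bands suggest multiple sites or oligomers, the half-shift concentration gives an apparent affinity, and no shift means no detectable binding under these conditions.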